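Fluid leaving a kidney chip can show no rise in the injury marker KIM-1 while the cells inside are dying. The marker must be both made and shed, and some compounds possibly hinder shedding.

In saturation-transfer NMR, a sugar residue touching a protein can go undetected. Its spectral lines become too broad to measure, probably through switching between bound and free states, so the contact map favours residues that stay sharp.

Both methods report an event only if a second condition holds.

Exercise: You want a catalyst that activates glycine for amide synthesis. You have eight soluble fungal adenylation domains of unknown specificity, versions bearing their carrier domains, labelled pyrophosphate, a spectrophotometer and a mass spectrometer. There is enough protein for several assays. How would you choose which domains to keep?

Solution: The customary screen, ATP-pyrophosphate exchange, also has a second condition, so it can overlook real activity. Activation corresponds to injury or contact, and reversal of the reaction to shedding or sharp lines. A functional domain can be silent, probably through effective irreversibility, and you would discard a usable catalyst.

Start with exchange, but retest every silent domain by hydroxylamine trapping, which works on the forward reaction alone. Incubate 10 µM enzyme with glycine, ATP, magnesium and 150 mM hydroxylamine for 16 hours at 30 °C. Add acidic ferric chloride and read at 540 nm against controls. Keep positives from either assay. Confirm a 57 Da gain on the carrier using about two equivalents of glycine and ATP, since excess can let some domains attach several residues.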